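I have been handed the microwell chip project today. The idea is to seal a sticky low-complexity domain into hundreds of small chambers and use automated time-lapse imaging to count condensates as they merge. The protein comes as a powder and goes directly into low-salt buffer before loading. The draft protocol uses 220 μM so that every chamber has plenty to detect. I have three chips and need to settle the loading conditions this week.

My readout needs objects that are large enough to resolve and that merge when they meet. The argument for 220 μM only tells me how much dense phase there would be at equilibrium. A domain like this might stall as tiny adhesive droplets before it even reaches the chip. Worse, my software could count a stuck pair as one fused object.

So I should look for a modest concentration on slides before spending chips. I will find where droplets first appear and work upward by factors of two. Each sample gets the same waiting time and final pH, since residual acid increases with the powder. I will measure diameters and count by eye how many touching pairs round up. The best condition and its two neighbors get the chips.

I will also halve a 220 μM sample with matching buffer and watch for several minutes. If it grows cloudier and its droplets enlarge, that supports stalling. A clear-looking loading tube must not persuade me to add powder.

I have little evidence that this particular construct stalls, so the slides will decide.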